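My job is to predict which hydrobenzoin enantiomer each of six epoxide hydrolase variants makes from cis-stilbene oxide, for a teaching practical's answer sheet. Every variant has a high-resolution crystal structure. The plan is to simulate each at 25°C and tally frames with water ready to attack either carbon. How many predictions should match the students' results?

I'd normally fret about badly modelled mutations, but the crystal structures remove that worry. What bothers me is inferring an ending from a beginning, when the last step may be the fussiest. Fly sperm come to mind: the actin cones that separate them can travel normally yet fail to wrap each in membrane.

My water likewise gets into position without ever making a bond. The phenyls on both carbons probably exert their deciding effects, through clashes and orbital alignment, only at the transition state. So I should expect about three matches, with mistakes in either direction, and correct student answers marked wrong.

Tallies are no better than chance for this substrate, however many frames I collect. I'll optimise both transition states by DFT in 300–350-atom clusters and assign the product from the lower one. That method is only lightly tested, so I'll run known variants of both preferences first and mark gaps within their error as undecided.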